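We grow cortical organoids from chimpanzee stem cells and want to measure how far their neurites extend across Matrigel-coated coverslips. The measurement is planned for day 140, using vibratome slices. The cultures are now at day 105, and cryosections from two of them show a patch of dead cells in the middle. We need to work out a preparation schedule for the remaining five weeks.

A measurable neurite requires living tissue anchored to glass. Slicing early protects the centre, but even a few days afloat can leave slices unable to stick. Waiting sacrifices the centre, which tends to fall out, leaving a living ring that attaches and sprouts. Losing the core therefore still permits the measurement, whereas losing attachment prevents it.

It follows that you should keep the organoids whole until about day 135, then cut, allow 1–3 hours of incubator recovery, and plate immediately, rings included. Evidence is limited, so confirm attachment with spare chimpanzee organoids.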